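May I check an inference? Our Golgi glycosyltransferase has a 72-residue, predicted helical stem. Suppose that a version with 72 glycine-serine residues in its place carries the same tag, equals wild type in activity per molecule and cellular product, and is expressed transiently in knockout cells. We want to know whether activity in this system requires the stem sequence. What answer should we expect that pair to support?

You are relying on one substitute that differs from the original in two respects, which often leaves a defect with the wrong explanation. With helical stems, a count-matched flexible linker adds considerable reach. It can lose activity that one about half as long would keep, making the sequence look necessary. That is why people test several lengths and interpret the most successful.

But this error needs a defect to misattribute, and in your supposition there is none. The native sequence is gone and the enzyme works fully. One complete rescue settles the question, and failure at another length could not undo it.

Expect the straightforward reading to hold, with no further linkers needed. Report that the native stem sequence is unnecessary for activity under your expression conditions.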